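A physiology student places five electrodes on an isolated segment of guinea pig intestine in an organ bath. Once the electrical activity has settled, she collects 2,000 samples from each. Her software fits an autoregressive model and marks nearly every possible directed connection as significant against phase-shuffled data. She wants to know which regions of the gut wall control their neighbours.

Excitable tissues can interact nonlinearly, and just a few such interactions can lead a linear model to report connections all over a network.

**Question 1. Why do her significance tests not settle the matter?**

A model unable to represent an input, such as a squared signal, may borrow other channels as stand-ins. Shuffling phases removes these borrowed associations along with real ones, so both look significant. The errors can reach regions far from the nonlinear interaction, which means she cannot just delete a few doubtful arrows.

**Question 2. What should she calculate?**

She needs two maps. The first uses partial directed coherence (PDC). She selects the autoregressive order by the Bayesian information criterion and transforms the coefficient matrices into A(f) = I − Σ_m A_m exp(−2πifm/fs), where fs is the sampling rate. The j-to-i value, |A_ij(f)|²/Σ_k|A_kj(f)|², is tested against 100 or more phase-randomised surrogates.

The second uses partial mutual information on mixed embedding (PMIME). Searching all plausible delays, she keeps adding whichever past value gives most conditional mutual information about a target's future, estimated by nearest neighbours. She stops at an insignificant gain. A driver's score is the information its chosen lags supply, given the other chosen lags, divided by the information all chosen lags supply. Anything above zero is an edge.

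**Question 3. Suppose PMIME gives far fewer, quite different edges. What follows?**

She should suspect nonlinearity and withhold trust from the whole PDC map. PMIME is preferable for nonlinear coupling, but it can fail if influence travels only within a band, such as the slow-wave rhythm. Linear band-specific coupling favours PDC, while nonlinear band-specific coupling remains unresolved.

Findings differ among labs, and density alone proves nothing. She should therefore generate about 100 realisations of known networks with linear, quadratic and band-limited links, matching her record length and spectra. Counting detections for each edge will show whether nonexistent ones stay near or below her significance level.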